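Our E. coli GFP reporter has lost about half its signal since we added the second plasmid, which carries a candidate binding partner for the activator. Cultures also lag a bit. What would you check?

I'd first suspect burden from the second plasmid, given the lag. Compare the reporter strain carrying the empty second vector, the partner plasmid, and the same plasmid expressing an unrelated protein of similar size. Use three fresh colonies each with identical antibiotics, and measure background-subtracted GFP per OD at matched density in exponential phase.

If the empty vector also lowers the signal, check the origins. ColE1, pMB1, pUC and most pET and pGEX plasmids are incompatible with each other, so move one to p15A or pSC101 if they clash. Plating on each antibiotic separately reveals plasmid loss, and flow cytometry shows whether all cells are dimmer or some have gone dark. Also check whether the new vector brings lacI, which would repress a lac-driven activator.

If both proteins lower the signal, reduce induction or use a weaker promoter until growth matches the control.

If only the partner does it, you may have real inhibition. Confirm that it leaves a constitutive GFP reporter alone, and blot for the activator to check that its level holds. A dose-dependent drop at normal growth rate, lost with a nonbinding mutant, would be good evidence, and worth following with a pull-down.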